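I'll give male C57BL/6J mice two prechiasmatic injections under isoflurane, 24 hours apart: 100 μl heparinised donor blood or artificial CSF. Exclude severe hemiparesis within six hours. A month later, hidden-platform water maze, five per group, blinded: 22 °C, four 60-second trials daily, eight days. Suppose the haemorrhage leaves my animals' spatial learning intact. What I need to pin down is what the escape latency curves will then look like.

Escape latency depends on swimming speed as well as knowledge of the platform's position, so a motor deficit could mimic poor learning. To turn a 20-second escape into a 30-second one along the same route, however, speed would have to fall by a third. Prechiasmatic injection does not usually produce a large focal motor lesion, severely hemiparetic mice are excluded, and the remainder have a month to recover. Persistent slowing of that size is unlikely, and tracked speed and path length would reveal it.

Vision also deserves thought because the injections lie near the optic pathways. Controls share the needle passage and injected volume, so blood itself would have to cause enough lasting damage to obscure large room cues. That is possible in an individual animal but is not the likeliest group outcome. A visible-platform session afterwards would check for gross impairment.

With spatial learning intact, both curves should fall together and largely overlap, roughly from 40–55 seconds on day one to 10–25 seconds by days six to eight, flattening towards the end. Five mice per group will give some daily gaps and crossings, but no sustained delay is expected in the haemorrhage group.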